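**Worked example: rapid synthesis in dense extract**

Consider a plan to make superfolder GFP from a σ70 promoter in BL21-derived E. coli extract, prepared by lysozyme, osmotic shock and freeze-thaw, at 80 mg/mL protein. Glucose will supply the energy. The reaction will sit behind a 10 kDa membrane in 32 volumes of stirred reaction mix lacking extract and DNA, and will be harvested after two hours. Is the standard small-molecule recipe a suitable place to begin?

It is. Dense extract needs extra nucleoside triphosphates (NTPs) in closed batch reactions, where standard levels sharply reduce yield. This reaction, however, exchanges small molecules continuously with a large feed, and dialysis lowers the NTP requirement. At 80 mg/mL, the standard level is the appropriate starting point for the routine titration of a dialyzed setup, so the batch supplement should not be carried over. Proceed with 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP in both the reaction and the feed.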